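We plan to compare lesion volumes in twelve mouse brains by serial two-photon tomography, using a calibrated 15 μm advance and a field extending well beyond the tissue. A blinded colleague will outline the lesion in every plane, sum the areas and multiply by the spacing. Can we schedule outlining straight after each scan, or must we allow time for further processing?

Biased outlining is the usual objection, but your colleague is blinded. A subtler issue is that you are combining many successive images, and tiny sideways errors can build up along such a series. In these instruments they can total a few hundred microns, probably because every stroke pushes the same way. That gives a lesion a false tilt, which is corrected by finding plane offsets from embedded spherical beads.

It matters only if the calculation uses the lateral position of one outline relative to another, and yours uses just area and spacing. A pile of coins nudged into a slant holds the same amount of metal. Your stacks may well lean, but the volumes will be unchanged, so book the outlining as soon as each scan's images are ready.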